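Fluorescent virus-like particles stripped of their envelope protein still light up lactobacilli, probably by attaching to sugar-binding proteins. When these particles are the blank for bacteria designed to capture that envelope protein, too much is subtracted.

Bare stainless steel is another busy blank. Over long wet exposures it can greatly reduce recoverable virus, leaving an antiviral coating little to improve on. Both references mimic the effect under test.

**Exercise**

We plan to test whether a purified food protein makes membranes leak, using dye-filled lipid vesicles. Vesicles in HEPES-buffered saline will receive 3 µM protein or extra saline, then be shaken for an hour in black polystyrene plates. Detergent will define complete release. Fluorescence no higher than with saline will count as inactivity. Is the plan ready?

**Solution**

The sole reference involves handling that might itself produce the signal. If the treatment escapes some of that background, its effect is underestimated.

Saline against bare plastic could be our steel. Washed red cells can lyse in protein-free buffer, while protein protects them, probably partly by coating surfaces. Vesicles may behave similarly, allowing a mildly disruptive protein to pass. This needs checking.

Add 3 µM bovine serum albumin in the same saline, and take time-zero readings. Albumin can itself disturb some vesicles, so include a second, unrelated protein. If both leak less than saline and agree, use them as zero and detergent as 100%. Do not accept equality with saline alone as evidence of inactivity.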